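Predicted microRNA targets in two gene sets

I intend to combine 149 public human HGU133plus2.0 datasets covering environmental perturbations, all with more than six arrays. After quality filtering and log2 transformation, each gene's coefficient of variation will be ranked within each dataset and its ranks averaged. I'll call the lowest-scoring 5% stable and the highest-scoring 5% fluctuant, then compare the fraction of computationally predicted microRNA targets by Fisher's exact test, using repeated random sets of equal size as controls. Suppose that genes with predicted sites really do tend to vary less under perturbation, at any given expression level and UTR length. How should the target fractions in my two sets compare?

The coefficient of variation measures a gene's spread across arrays relative to its mean. Ranking it within each dataset puts experiments with different scales and noise on a common footing, and averaging 149 ranks favours genes that are consistently steady or consistently responsive. If predicted targets are shifted towards lower variability, they will be overrepresented at the low end and underrepresented at the high end. Comparing the extreme 5% makes even a modest shift easier to see.

You should therefore expect a higher target fraction in the stable set than in the fluctuant set, with the random sets centred on the overall fraction, probably between the two.

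Could differences in expression and UTR length overturn that? On log2 data, bright genes tend to have low coefficients of variation, and some very abundant transcripts, such as those for ribosomal proteins, have short 3′ UTRs with few sites. A reversal would need such genes to dominate the stable set, or site-rich genes to dominate the fluctuant one. Each tail will hold roughly a thousand genes, however, and there are only about 80 cytosolic ribosomal protein genes. Broadly expressed genes also include many with long, site-rich UTRs, while responsive genes are a mixture too. Composition could change the size of the gap, but a reversal is the less likely outcome.

Your supposition does not fix that size. As a rough guide, a thousand genes per set gives a standard error of about two percentage points on the difference, so a gap of six points or more would usually be significant by Fisher's test. Count each gene once, draw the random sets from the same filtered list, and report both fractions with the odds ratio and its confidence interval. An odds ratio above one for stable versus fluctuant genes would show the expected association between predicted targeting and steadier expression.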